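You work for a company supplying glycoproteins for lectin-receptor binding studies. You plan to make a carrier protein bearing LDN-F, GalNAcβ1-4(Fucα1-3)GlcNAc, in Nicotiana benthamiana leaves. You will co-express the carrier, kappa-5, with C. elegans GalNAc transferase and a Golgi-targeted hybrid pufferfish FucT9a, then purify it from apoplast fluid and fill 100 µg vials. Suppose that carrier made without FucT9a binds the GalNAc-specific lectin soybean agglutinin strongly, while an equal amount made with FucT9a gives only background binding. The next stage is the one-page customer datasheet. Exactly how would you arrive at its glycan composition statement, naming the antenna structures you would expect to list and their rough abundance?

Soybean agglutinin reports accessible terminal GalNAc, whereas the datasheet must report how much LDN-F is present. Strong binding without FucT9a shows that some LDN is made, but a minority of glycans could supply that signal. Equal loading excludes poor carrier yield as the reason binding disappears. Fucosylation does mask LDN from this lectin, but absence of GalNAc would give the same reading.

That second route is credible here. The apoplast contains β-hexosaminidases that trim terminal GalNAc and GlcNAc. An antenna fucosylated in the Golgi could subsequently lose GalNAc, leaving Fucα1-3GlcNAc, whose fucose would hinder further trimming. Unprotected antennae can be removed down to mannose. Both products are lectin-negative, so background binding cannot establish complete conversion.

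The structural analysis must preserve these distinctions. Plant core α1,3-fucose blocks PNGase F, which is resolved by applying PNGase A to protease-digested carrier. Mass alone is insufficient, because one LDN-F antenna weighs the same as Fucα1-3GlcNAc on one arm plus GlcNAc on the other. Chromatography, fragmentation and exoglycosidase digestion can separate these possibilities and distinguish core from antenna fucose.

Lewis X should be negligible because no β1,4-galactosyltransferase was supplied, and native Lewis a is usually scarce in leaves. Incomplete extension combined with trimming favours glycans carrying only one engineered antenna.

Write the statement from each lot's PNGase A-released, fluorescently labelled glycans, quantified chromatographically and assigned by MS/MS with fucosidase and hexosaminidase digests. Expect roughly 20–40% of glycans bearing LDN-F, mostly singly, 15–35% truncated Fucα1-3GlcNAc and under 5% LDN, with the remainder ending in GlcNAc or mannose, largely on xylosylated, fucosylated cores. A mixture is very likely, but the truncation is unproven and these percentages are tentative, so print only measured values.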